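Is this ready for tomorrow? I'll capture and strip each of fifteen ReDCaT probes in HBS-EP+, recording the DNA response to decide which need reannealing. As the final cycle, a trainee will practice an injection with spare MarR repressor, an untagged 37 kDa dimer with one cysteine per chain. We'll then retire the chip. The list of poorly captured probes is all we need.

This resembles a risky setup, in which a self-linking protein meets a mass detector and gives misleadingly large signals. Without reductant, even one cysteine can let a MarR repressor respond strongly to any tile, probably through disulfide-linked multimers, concealing its operator.

That may well happen in the trainee's cycle. To mislead you, however, it would have to affect a measurement you use. Every capture value will be recorded before protein touches the chip, so none can be changed by its oxidation state.

Go ahead in plain HBS-EP+. Compare capture responses at matched DNA concentrations and contact times, and reanneal the probes that load poorly.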